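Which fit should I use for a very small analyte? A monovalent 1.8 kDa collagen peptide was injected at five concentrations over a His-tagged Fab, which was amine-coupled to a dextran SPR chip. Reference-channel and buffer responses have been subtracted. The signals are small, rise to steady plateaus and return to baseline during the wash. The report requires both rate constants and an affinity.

Use an ordinary global 1:1 fit. Separate phase fits become useful when antigen binding appears to release Fab held through a single His tag. Blanks miss that loss, leaving downturns or negative tails that grow with concentration. Your Fab is covalently attached, so its tag plays no part in holding it, and your curves show neither symptom.

Keep the complete double-referenced curves, fit all five concentrations with shared ka, kd and Rmax, and let dissociation decay to zero. Inspect the residuals as usual, then report KD = kd/ka along with the antibody format and coupling method.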